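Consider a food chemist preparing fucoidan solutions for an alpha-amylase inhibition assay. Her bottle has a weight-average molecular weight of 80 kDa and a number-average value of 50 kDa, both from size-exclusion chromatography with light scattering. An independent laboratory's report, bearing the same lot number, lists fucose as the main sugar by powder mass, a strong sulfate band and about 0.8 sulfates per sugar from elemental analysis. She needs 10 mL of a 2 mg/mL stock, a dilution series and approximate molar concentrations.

A hasty calculation would divide by 80 kDa and understate the number of chains, because molar concentration depends on the number-average molecular weight. It would be equally hasty to hold up the assay for further identity tests.

Identity is in doubt when a purchased fucoidan is supported only by its label, its apparent size and general carbohydrate bands. A powder without detectable fucoidan can offer all three. Here, however, an independent laboratory has found fucose and sulfate in the very lot being used, and its sugar, infrared and elemental results agree. The tests need no repeating, and the chemist can prepare her solutions in the ordinary way.

First, she weighs 20 mg of powder, correcting for moisture if she intends to report on a dry basis. She dissolves it completely in assay buffer and makes the volume up to 10 mL.

Second, she divides mass concentration by number-average molar mass. A stock of 2 g/L divided by 50,000 g/mol is 40 micromolar. This value is nominal, since it counts all the weighed material as polymer and carries the uncertainty of the size measurement.

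Third, she makes twofold dilutions by mixing equal volumes of solution and buffer. These give 1, 0.5, 0.25 and 0.125 mg/mL, or approximately 20, 10, 5 and 2.5 micromolar. She allows for the further dilution when enzyme and substrate are added.

Fourth, she runs the assay in replicate, with an uninhibited control and an enzyme-free blank at each concentration. After subtracting blanks, she calculates percentage inhibition as 100 × (1 − sample rate/control rate).

Finally, she describes the material as fucoidan, giving its supplier, lot, both molecular weight averages and the mass concentrations used, and she cites the independent report. Confirmed composition does not guarantee inhibition, which is for the assay to determine. The report covers this lot alone, so a later purchase from another lot will need its own evidence of fucose and sulfate.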